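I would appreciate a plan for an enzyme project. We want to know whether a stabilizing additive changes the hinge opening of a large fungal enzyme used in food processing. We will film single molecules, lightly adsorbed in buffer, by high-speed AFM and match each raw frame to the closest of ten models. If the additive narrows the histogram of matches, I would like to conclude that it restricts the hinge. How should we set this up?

That histogram could credit the additive with stiffening the hinge when it only makes the enzyme stick more firmly. AFM lines are acquired in turn, so a wandering molecule leaves a composite of poses. In simulated frames of a membrane protein complex, this takes away over half of static matching's exact-state accuracy. Most assignments land close, but distant misses become far more frequent. Your enzyme faces the same risk.

Size that risk before committing over a month of cluster time and days of GPU training. Match a few hundred simulated images of known state, with and without jitter like that in each buffer. Your current plan stands if the hinge differences you need survive. With ten finely spaced models they probably will not, so prepare this workflow, treating the numbers as starting values.

1. Generate hinge opening by all-atom molecular dynamics and group the snapshots into states.
2. Produce clean 36×36 images at 0.8 nm/pixel, varying tip radius (1–3 nm), half-angle (5–30°), tilt (±20°), position (±3 pixels) and in-plane angle (unrestricted).
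3. Create distorted partners, offsetting every line from the starting pose with Gaussian standard deviations of 0.9 nm, 2.5° tilt and 5° rotation. Include 0–0.3 nm white noise.
4. Cap those offsets at 1.2 nm, 5° and 10°, or higher to cover your more mobile sample. This choice is critical, because the network fails badly on motion far beyond its training.
5. Min–max scale 6.4 million pairs and train a vision-transformer autoencoder for 20 epochs on classification cross-entropy plus 100 times the mean squared error.
6. Test it on withheld trajectories and on real enzyme in two known conformations.
7. Remove stage height, then center, crop, classify and denoise every frame.
8. Estimate orientation by fitting the assigned cluster center to the denoised image in 5° increments. This is practical, although its accuracy has not been measured.

Judge the additive by comparing the histograms of network-assigned states in the two buffers.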